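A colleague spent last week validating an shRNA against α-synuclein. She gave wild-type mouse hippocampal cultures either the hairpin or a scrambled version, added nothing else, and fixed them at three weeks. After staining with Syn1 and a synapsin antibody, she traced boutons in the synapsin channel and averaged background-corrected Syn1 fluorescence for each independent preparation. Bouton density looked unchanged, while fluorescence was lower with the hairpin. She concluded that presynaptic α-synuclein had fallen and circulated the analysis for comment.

Fluorescence depends on how exposed an antibody's binding site is, as well as on how much protein is present. The question for this review is therefore whether her treatment could have buried that site. For Syn1, the risk arises when α-synuclein assembles into aggregates, since residues 91–99 lie at the boundary of the fibril core. Had she seeded the cultures with fibrils, I would ask for sister coverslips stained with a C-terminal antibody before accepting a loss.

She added only a hairpin to wild-type neurons. That lowers production and gives no reason to expect aggregates, so one antibody is adequate and her conclusion stands.

Her analysis is also sound. Tracing on synapsin keeps faint boutons in the measurement, the density count addresses whether boutons disappeared, and averaging by preparation avoids treating each punctum as independent. She should go ahead and express the knockdown as 100 × (1 − hairpin mean / scrambled mean), showing the individual preparations alongside that estimate. No further staining is needed for this claim.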